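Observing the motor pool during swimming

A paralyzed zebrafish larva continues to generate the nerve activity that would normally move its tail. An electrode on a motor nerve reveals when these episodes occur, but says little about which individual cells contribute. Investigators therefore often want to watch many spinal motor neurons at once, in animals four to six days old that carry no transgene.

Although exposing the cord seems the direct way to deliver an indicator, skin removal is sufficient. Membrane-permeant AM dye applied to intact muscle appears to enter motor axons and reach their somata. Further dissection endangers that route and may label interneurons.

Prepare 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO (1:4), diluted 1:50 into Ringer's solution. Skin both sides of the midbody under 0.02% tricaine, then apply the dye for a full hour, protected from light. Briefer exposure may give dim cells. Wash, induce paralysis with 0.1 mM α-bungarotoxin, and rinse out the anesthetic. Acquire images near 20 Hz during nerve recording, and express background-subtracted signals as (F − F0)/F0, where F0 is resting fluorescence.

Expect somewhat over four-fifths of local motor neurons to load, with few other cells and little sensory labeling. These expectations have a narrow basis and depend on Rhod-2 as a proxy. Confirm them by loading Rhod-2 AM in a GFP motor neuron line, and revalidate for older animals or different indicators.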